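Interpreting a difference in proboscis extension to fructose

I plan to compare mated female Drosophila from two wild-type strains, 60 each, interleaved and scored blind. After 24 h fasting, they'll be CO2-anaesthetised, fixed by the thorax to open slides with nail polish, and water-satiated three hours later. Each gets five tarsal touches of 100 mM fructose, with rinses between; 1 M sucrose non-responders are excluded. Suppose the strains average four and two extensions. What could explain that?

The obvious reading is that the strains differ in their responsiveness to fructose after fasting, with one extending on 80% of touches and the other on 40%. That could arise from more sensitive tarsal sugar neurons, stronger central drive to extend, less habituation over five touches, or greater hunger after 24 hours because energy reserves run down faster.

Could solvent from the nail polish have produced the gap instead? It would have to impair one strain much more than the other, still be doing so at testing, and leave the sucrose response intact. A small dab on an open slide loses most of its solvent within minutes to tens of minutes, and these flies have three hours to recover with nothing to trap the vapour. Both strains receive the same mounting, and interleaving spreads any variation in handling across them. A lingering, strain-specific effect large enough to halve the response is therefore very unlikely. Water satiation also removes thirst as an explanation, while the sucrose check removes flies that cannot extend.

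The straightforward reading holds. With about 60 flies per strain, a gap of two extensions should be well beyond sampling noise, using each fly's score as one observation. It supports a strain difference in fructose responsiveness under these conditions, most plausibly from genetic variation in taste sensitivity or in how fasting drives feeding.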